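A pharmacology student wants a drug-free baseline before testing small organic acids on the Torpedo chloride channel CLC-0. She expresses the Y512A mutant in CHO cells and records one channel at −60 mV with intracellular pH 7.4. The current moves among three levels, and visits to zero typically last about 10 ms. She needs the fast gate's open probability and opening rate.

**1. Can she count every closure as fast gating?**
No. Y512A still closes its slow gate frequently here, which lowers both estimates.

**2. Why is deleting visible gaps insufficient?**
Some slow closures last under 200 ms and blend into the fast closures' tail.

**3. What should she do?**
She should fit the initial straight portion of the semilogarithmic cumulative zero-current dwell distribution, then discard zero-current events exceeding five time constants, about 50 ms, with their time and their entry and exit transitions. Alternatively, she could use the much cleaner C212S background.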